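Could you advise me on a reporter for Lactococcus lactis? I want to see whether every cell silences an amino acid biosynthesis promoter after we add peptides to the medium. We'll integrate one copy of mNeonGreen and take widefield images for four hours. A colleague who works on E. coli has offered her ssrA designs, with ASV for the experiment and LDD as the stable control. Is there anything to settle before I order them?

A tag that clears old fluorescence also removes reporter while the promoter is on, and decay rates predict that dimming poorly. In S. pyogenes, ASV makes single-copy mNeonGreen almost invisible, while supposedly stable LDD remains visible and loses roughly half its signal three hours after translation stops. Lactococcus needs its own check, so treat both endings as candidates on its native tag. Image them before adding peptides, and reject any that barely exceeds promoterless cells. Then block translation and follow the survivors for four hours. If LDD fades clearly, use it for the experiment.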